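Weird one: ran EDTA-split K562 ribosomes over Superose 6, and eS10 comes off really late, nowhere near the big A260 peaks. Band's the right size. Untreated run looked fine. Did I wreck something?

Probably not. EDTA can strip eS10 off the human 40S, sometimes leaving none detectable in the subunit peak, and that's very likely what you're seeing. Chelating magnesium loosens rRNA folding as well as splitting the subunits, and some proteins fall off. At about 19 kDa, eS10 would elute long after the subunits, whether free or in a small complex, as they run in or near the void on Superose 6. A full-size band and a normal untreated run both argue against proteolysis.

The possibilities, likeliest first, are these:

1. EDTA released eS10 from otherwise recognisable subunits. If you need it to stay bound, split with puromycin and high salt instead. Use 1 mM puromycin, 500 mM KCl and about 2 mM MgCl2 for 15 minutes on ice and then 10 minutes at 37 °C, leaving cycloheximide out of the prep.
2. The 40S fell apart more extensively because RNase got at the unfolded rRNA. In that case, use fresh buffers and RNase inhibitor, keep everything cold and load promptly.
3. The protein or particle stuck to the column and eluted late. This is mainly worth considering if your running buffer is low in salt or A260 recovery was poor, and 150 mM KCl usually helps.

The quickest check is to run RNA from the early peaks on a gel, and reprobe the fractions you already have for another 40S protein such as uS4 or eS6. If that protein stays with intact 18S, the loss is selective. If several proteins run late and the 18S is smeared, the particle has degraded. If it's still unclear, pellet the treated sample through a sucrose cushion made in the same buffer, and see whether eS10 stays in the supernatant, which takes the column out of the question.

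If you only wanted a 40S marker, switch to one that you've confirmed follows 18S in your EDTA buffer, since retention can vary with conditions. eS10 is still fine for untreated runs. Check your 60S marker against 28S too, as uL10 (RPLP0) can partly come off and uL18 (RPL5) can leave with 5S rRNA. If you want clean, separate subunits, use a 10-30% sucrose gradient, because Superose 6 resolves 40S from 60S poorly.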